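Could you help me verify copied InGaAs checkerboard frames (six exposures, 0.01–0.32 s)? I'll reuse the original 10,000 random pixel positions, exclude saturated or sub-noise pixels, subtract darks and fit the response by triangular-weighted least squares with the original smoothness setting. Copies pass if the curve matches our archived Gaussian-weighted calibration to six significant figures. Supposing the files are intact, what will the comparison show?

Reusing the pixel positions and smoothness setting removes two sources of variation, but your fit uses triangular weights and the archive used Gaussian ones. Both discount extreme values, yet they give different relative influence to the same measurements, so you are minimizing a different function. The weights can also shift the balance between the data and the smoothness penalty, even with that setting unchanged.

The two fits would agree if the data followed the model exactly and the penalty had no effect. Real InGaAs frames contain shot noise, read noise and residual differences between pixels, so reweighting moves the solution. As a rough estimate, I would expect shifts of parts in ten thousand to parts in a hundred, largest near the ends of the range. That is often harmless for calibration, but six significant figures demands agreement within a few parts per million. Sampling 10,000 positions is very unlikely to close that gap.

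With intact files, you should therefore get a curve that looks almost identical to the archived one but fails your criterion, and that failure will not indicate a bad copy. To verify the files, compare SHA-256 checksums with the originals, which also covers all the pixels you did not sample. If only the archived curve survives, rerun the original Gaussian weighting with the same width, darks, exclusions, normalization and solver. Six-figure agreement is then a reasonable expectation, although it checks only the pixels used.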